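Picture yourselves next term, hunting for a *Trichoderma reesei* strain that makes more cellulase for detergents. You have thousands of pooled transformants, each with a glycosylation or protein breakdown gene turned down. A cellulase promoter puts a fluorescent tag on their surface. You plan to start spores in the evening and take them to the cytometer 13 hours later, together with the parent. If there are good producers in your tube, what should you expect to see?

You may see two curves you cannot tell apart. With this sort of library, that can happen even with hypersecretors in the tube, so please don't throw it away.

Give the fungus 72 hours on cellulose instead. By then it is mycelium, so digest the walls in an osmotically stabilized buffer, filter, and run the protoplasts. You might expect a surface tag to vanish with the wall, but they can still glow, and now a brighter group can emerge.

Why only now? We don't know. Maybe those pathways affect the tag only when secretion is heavy. Maybe transformants with a restored marker simply do better on cellulose than an auxotrophic parent. So carry a marker-matched parent alongside.

Sort the brightest singly into medium with 1 M sorbitol. You can lose around two-thirds, so take three times what you need, and budget an extra week. This can give you improved strains, though whether it beats picking blindly remains unproven. Some bright cells will disappoint you. Grow your survivors in cellulose flasks, and keep the ones that outproduce your control.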